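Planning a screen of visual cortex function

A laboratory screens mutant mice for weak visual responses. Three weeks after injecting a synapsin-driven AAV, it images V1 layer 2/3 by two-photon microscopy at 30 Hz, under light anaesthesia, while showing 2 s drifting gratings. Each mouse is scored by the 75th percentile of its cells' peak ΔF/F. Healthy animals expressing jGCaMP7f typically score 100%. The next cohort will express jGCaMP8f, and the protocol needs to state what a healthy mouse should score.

Expect about 40%. To transfer a benchmark, multiply it by the ratio of new to old indicator for a matching stimulus and frame rate. Here, relative to jGCaMP7f, use roughly 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.

All three give larger single-spike signals than jGCaMP7f, but gratings evoke spike trains. A faster-decaying, more linear indicator probably builds up less during a train, and its brief peaks fall between frames taken 33 ms apart. Even a cautiously reduced benchmark of 80% would make healthy mice look impaired.

Before applying the ratio, match the analysis. Subtract 0.7 times the neuropil signal, calculate (F − F0)/F0 with F0 averaged over the 0.7 s before onset, and take each cell's peak at its preferred grating, using five trials. Select cells by a stimulus-evoked increase (one-way ANOVA, P < 0.01), without an amplitude floor.

The ratios rest on limited evidence and predict only the centre. Set normal limits from individual healthy jGCaMP8f mice, and remeasure the ratio if the stimulus, frame rate or preparation changes.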